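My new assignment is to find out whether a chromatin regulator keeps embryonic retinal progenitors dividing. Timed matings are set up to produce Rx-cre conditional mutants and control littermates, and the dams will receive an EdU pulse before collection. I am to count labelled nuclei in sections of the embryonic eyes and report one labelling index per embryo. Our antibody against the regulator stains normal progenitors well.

A single index could blend mutant progenitors with normally dividing escapers, because Rx-cre deletion can be complete nasally yet patchy elsewhere. Dorsoventral sections would miss the best region. I will therefore record each eye's side and orientation, cut nasotemporally, and score nasal and temporal retina separately against position-matched controls. Support for the nasal bias is slim, so staining for the regulator must confirm my primary region before I look at EdU. I will also check whether EdU-positive cells still contain the regulator before claiming that division continues without it.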